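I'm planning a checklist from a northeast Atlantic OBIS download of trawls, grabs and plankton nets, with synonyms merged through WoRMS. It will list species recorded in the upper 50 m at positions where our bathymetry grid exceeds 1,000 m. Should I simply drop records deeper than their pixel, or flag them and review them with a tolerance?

Synonyms might inflate a checklist, but you're already merging them.

Your filter does resemble a risky one, in which valid values sit on the rejection line and small errors tip them across. Bottom samples probably fail that way, and pixel filtering can remove about half of depth-bearing records, mostly on the shelf, where a coarse contour check removes about 0.3%. Findings are mixed, so anyone studying the seabed should measure and report those losses separately.

To harm your list, though, the filter must remove an eligible record. Anything you want is at most 50 m deep over a pixel deeper than 1,000 m, so it cannot lie below that pixel. However many grabs you lose, none would have qualified.

Take the simple route. Drop the below-pixel rows, apply your two depth criteria, and list the species.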